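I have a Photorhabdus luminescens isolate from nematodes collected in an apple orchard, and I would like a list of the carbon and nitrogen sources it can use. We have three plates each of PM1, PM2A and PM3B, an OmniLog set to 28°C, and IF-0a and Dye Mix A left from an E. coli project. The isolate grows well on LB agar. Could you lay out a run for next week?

A list made with your E. coli protocol would probably omit substrates that this isolate can use. IF-0a is reported to inhibit Photorhabdus growth and respiration, so a blank well could reflect the fluid alone. Replacing it matters most. Tested strains also could not use inorganic nitrogen, so your carbon plates need an organic supply.

1. Make sterile M9 salts without ammonium: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8. Add Dye Mix A to 1×. You need no vitamins at 28°C.
2. Compare this base with IF-0a in an empty microplate, since the evidence for inhibition is thin. Give both fluids mannose and Casamino Acids, and match the dye and cell density. Paler IF-0a wells point to the fluid, which changing supplements alone would never reveal.
3. For PM1 and PM2A, start with 0.05% w/v Casamino Acids in the base. Amino acids also provide carbon, so try several levels with and without mannose. Keep the lowest that colors strongly with the sugar and barely without it.
4. For PM3B, add 20 mM D-mannose to the base and leave out Casamino Acids. Check that glutamine gives more color than no nitrogen. Do not rely on ammonium as a positive control.
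5. Swab 48-hour LB agar colonies into each mix until it reaches 85% transmittance.
6. For each plate, bring 0.12 mL of that suspension to 12 mL with the matching mix. This 1:100 dilution and the mannose are workable choices, though neither is known to be optimal.
7. Load 100 µL per well on triplicate plates, and read at 28°C every 15 minutes for 48 hours.
8. List a substrate only if its replicate curves consistently rise above the plate's negative control. Report this as respiration, because color does not prove growth.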